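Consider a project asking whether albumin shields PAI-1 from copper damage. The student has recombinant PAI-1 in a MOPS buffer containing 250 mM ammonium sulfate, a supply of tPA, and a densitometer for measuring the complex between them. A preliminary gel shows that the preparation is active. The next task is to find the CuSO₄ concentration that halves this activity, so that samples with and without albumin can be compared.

Lower the ammonium sulfate to 100 mM immediately before adding copper, keeping the protein cold in high salt until then. The salt that delays latency also protects against the metal. For a 30-minute exposure at 37 °C, the midpoint lies near 150 µM copper at 100 mM salt but beyond 1000 µM at 250 mM. In storage buffer, albumin would have little damage to prevent.

Exchange or dilute to 4 µM PAI-1 in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Incubate with zero and 5–1000 µM CuSO₄, using pH-corrected solutions, for 30 minutes at 37 °C. Add equimolar tPA and run a non-reducing SDS gel. Divide each background-subtracted complex signal by that of the incubated copper-free control, plot against log copper, and read off the dose at 0.5.

These midpoints are provisional, so include both buffers in the pilot to check that lowering the salt restores the response. Confirm the dose under the final assay conditions, including any salt supplied with the albumin.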